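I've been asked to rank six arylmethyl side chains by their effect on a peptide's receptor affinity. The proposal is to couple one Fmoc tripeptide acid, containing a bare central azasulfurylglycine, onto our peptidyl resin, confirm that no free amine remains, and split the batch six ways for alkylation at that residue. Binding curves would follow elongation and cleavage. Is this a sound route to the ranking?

First I must get Fmoc onto the sulfonyl-bound hydrazide nitrogen, with Alloc at the N-terminus, before anyone activates the acid. Otherwise mainly the N-terminal residue could attach. The amine test would pass, yet all six portions would largely lack the residue I'm supposed to vary.

That outcome is known only with alanine and D-phenylalanine neighbors on lysine-loaded Rink resin, but I won't stake the whole series on ours being different. The protected fragment couples intact. I'll use it, verify by LC-MS, and only then remove Fmoc, split and alkylate.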